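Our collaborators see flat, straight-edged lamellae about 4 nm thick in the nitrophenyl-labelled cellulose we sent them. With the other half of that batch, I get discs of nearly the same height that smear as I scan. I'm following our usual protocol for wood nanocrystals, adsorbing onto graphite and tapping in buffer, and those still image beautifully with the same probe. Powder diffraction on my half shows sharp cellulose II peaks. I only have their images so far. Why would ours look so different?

My best bet is the graphite. These labelled sheets can appear on it as soft, round features that track poorly, while on mica they are rigid lamellae of nearly the same height. The surface may reorganise them or pick up different assemblies from the suspension. Your cellulose II peaks suggest the batch is fine, and wood nanocrystals differ in exposing hydrophobic faces that can grip graphite.

Switch to freshly cleaved, untreated mica. Spread 60 µL at about 4 mg/mL in water over 1 cm², air-dry for 16 hours, rinse with deionised water and gently blow off the droplets. For a quick check, tap in air. For liquid work, add about 220 µL of 50 mM sodium acetate, pH 5.0. Use a soft probe, scan at about 1 Hz and keep the setpoint near 90% of free amplitude. Measure only isolated sheets, diluting if crowded, and report them as dried and rehydrated on mica, since drying may affect them. If they won't stay put, try treating the mica with 0.01% polylysine for five minutes and rinsing before deposition.

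The discs could also be nanobubbles, which are common on graphite, so run a blank and degas the buffer. Another possibility is soft islands of labelled oligomer, which powder diffraction would miss. Pelleting and washing the crystals just before deposition should reduce those.

Ask your collaborators about their substrate, washing and whether they imaged dry. If you still see discs using their method, swap aliquots or use TEM to check whether the halves have changed in storage.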